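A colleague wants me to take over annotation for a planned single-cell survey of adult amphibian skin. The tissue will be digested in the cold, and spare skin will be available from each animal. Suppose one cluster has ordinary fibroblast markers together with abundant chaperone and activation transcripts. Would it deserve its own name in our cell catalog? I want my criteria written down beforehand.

I would first need evidence that those transcripts predate the digest. Cold handling gives no such assurance, as zebrafish larvae make fresh heat shock RNA while dissociating on ice. Adult skin could do likewise, so some spare tissue should go straight into the homogenizer.

I will also request replicate bulk digests with and without 4-thiouridine, at 10 mM for at least half an hour, away from light and without prolonged incubation. Following iodoacetamide alkylation and sequencing, I will measure each gene's fraction of Ts read as C, using base quality of at least 20 and omitting sites with over 25% mismatches or fewer than ten reads.

Ideally I compare against intact skin labeled equally long. Otherwise, I distrust markers that are both heavily labeled and more abundant than in homogenate. Other genes must show uptake before I believe a negative.

For suspect markers, I will try a labeled single-cell run, remove molecules with two or more conversions, and see whether the cluster survives unchanged clustering settings. Until intact skin supports its markers, I will list these cells simply as fibroblasts.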